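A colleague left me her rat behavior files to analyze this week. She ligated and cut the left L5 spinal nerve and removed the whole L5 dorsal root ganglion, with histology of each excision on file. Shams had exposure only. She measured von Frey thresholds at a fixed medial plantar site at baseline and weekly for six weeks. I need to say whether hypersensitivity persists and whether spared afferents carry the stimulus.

Six weeks would normally make me hesitate. After ligation and transection alone, L5 sensory axons can emerge above the suture, pass it as a translucent strand and rejoin the sciatic nerve. They can conduct by two weeks and reach the paw by three to four, so late thresholds could involve either spared or regenerated fibers.

That growth depends on living cell bodies in the L5 ganglion, though, and she removed the ganglion. These rats have no L5 sensory neurons to send axons back to the skin. Any motor axons that regrew would not supply touch input. I can use the ordinary analysis.

First, I'll match every animal to its group, operated side and baseline, applying only the exclusions she specified beforehand.

Second, I'll check that the sessions used the same filaments and scoring rule. Her fixed medial site is appropriate for sampling L4 territory, although dermatomes overlap.

Third, I'll plot each rat's thresholds across the six weeks, using a log scale because filament forces are spaced roughly logarithmically. I'll mark any values at the limits of the filament set.

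Fourth, I'll compare operated and sham rats in a repeated measures model containing group, week and their interaction, with the rat as the experimental unit. I'll report the difference at six weeks with its confidence interval, since persistence is the question.

Finally, if the operated paws remain more sensitive, I'll write that hypersensitivity persists and that spared afferents carry the stimulus. I won't narrow that to L4 alone, given the overlap, and thresholds won't tell me whether the sensitization lies in those fibers or in the cord.

I have no reason to request paw tracing, root recordings or another operation. The files already contain what I need, so I'll start on the plots.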